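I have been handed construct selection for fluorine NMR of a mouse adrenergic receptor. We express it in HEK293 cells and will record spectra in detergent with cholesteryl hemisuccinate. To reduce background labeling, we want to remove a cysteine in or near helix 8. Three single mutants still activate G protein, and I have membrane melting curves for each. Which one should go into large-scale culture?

The usual move would be to purify only the mutant with the best membrane curve, but that could select the worst protein. Losing a palmitoylated cysteine can look harmless in membranes and be strongly destabilizing in detergent. Meanwhile, a mutant that melts several degrees early in membranes can purify almost as stable as wild type. All three therefore stay in.

1. I will purify wild type and every mutant at small scale into the NMR detergent, matching ligand and cholesteryl hemisuccinate. G protein activation takes only about 20 ng of receptor per reaction.

2. I will heat them at 40–42 °C, adjusting until wild type decays measurably, and move timed aliquots onto ice. Retained activity is A(t)/A(0), with background subtracted from both. A ramp of 1 °C per minute gives a second comparison. These results decide the ranking, whatever the membranes said.

3. I will map palmitate in wild type and mutants by tandem mass spectrometry, because neither position nor membrane destabilization identifies the site. I will skip reduction and alkylation to protect the thioester, digest with trypsin and/or chymotrypsin, and search for an added 238.23 Da on cysteine. Acylation is labile and often partial, so a missing signal proves little.

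4. I will keep the acylated cysteine and remove another. If the purified comparison proves impossible, a mapped site outweighs a better membrane curve.

5. I will preserve N-terminal glycosylation, testing its contribution with PNGase F-treated and mock-treated samples of both wild type and the acylation mutant.

6. I will hold the chosen construct at the NMR temperature for a full acquisition time and assay it again.

The evidence for reversals is limited to one receptor in one detergent system, and mutation cannot separate lipid loss from the side-chain change. My own comparison will show whether our ranking shifts.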